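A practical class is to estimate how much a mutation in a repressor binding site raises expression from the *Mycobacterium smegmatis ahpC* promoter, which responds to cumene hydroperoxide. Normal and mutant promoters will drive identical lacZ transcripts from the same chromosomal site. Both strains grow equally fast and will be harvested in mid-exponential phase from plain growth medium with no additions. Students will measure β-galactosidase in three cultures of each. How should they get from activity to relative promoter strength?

Dismissing the mutant's reading as an oxidant-induced underestimate would waste a valid result. In *M. smegmatis*, activity from this reporter does understate the mRNA response during cumene hydroperoxide treatment, but these cultures receive no oxidant.

In steady growth, activity is A = kT, where T is the transcription rate and k covers translation, turnover and dilution. The strains share their transcript, enzyme and growth conditions, so k cancels: A(mutant)/A(normal) = T(mutant)/T(normal). Subtract background, express activity per milligram of protein, and report that ratio as relative promoter strength.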